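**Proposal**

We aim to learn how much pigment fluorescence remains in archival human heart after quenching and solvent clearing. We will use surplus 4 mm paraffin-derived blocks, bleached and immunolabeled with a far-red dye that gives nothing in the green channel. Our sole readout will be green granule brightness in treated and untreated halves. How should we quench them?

**Review**

Bleed-through might seem a danger, but this dye contributes nothing to the measured channel.

Quenching a specimen that is already labeled does invite concern, since the label can fade with the background. In thick cleared blocks, copper can do this, probably by acting on bound fluorophores. Results elsewhere are mixed, so anyone measuring antibody signal should treat before labeling and check matched pieces.

That loss misleads only if the label's brightness enters the answer, however. You measure pigment alone, and the far-red dye could disappear entirely without changing your result.

Go ahead with ordinary post-staining copper. Give the treated halves 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness. Wash in PBS twice for an hour and then overnight, clear both halves, and compare them at identical settings.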